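How can a working assay overlook much of its target?

Antithrombin is used to detect a particular sulfate modification on cell-surface sugar chains, but it binds only some of the arrangements containing that sulfate. Deleting one enzyme can abolish binding while most of the modification remains.

Similarly, analysts detect galactose at the tips of sugar chains by seeing whether an enzyme removes it. In zebrafish eggs, galactose attached to another galactose resists a commonly used enzyme and goes uncounted.

Both assays mistake the recognizable part for the whole.

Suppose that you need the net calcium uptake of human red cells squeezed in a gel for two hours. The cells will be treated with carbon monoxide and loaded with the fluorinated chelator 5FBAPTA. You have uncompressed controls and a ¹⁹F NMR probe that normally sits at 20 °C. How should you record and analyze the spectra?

This is another total that depends on seeing every form.

| Target | Seen | Missed |
|---|---|---|
| Sulfate modification | Antithrombin-binding arrangements | Other arrangements |
| Terminal galactose | Cleavable tips | Galactose on galactose |
| Chelated calcium | Peak at 5.8 ppm | Broad peak near 7.3 ppm |

The last row has to be learned, since analogy cannot supply it. Here the blind spot comes from line broadening, so the remedy lies in the recording conditions. The missed species is probably a complex of protein, chelator and calcium. It sinks into the baseline at 20 °C, taking roughly a third of the chelated calcium with it and making uptake look too small. That share is uncertain, so measure it.

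Remove the gel, wash in calcium-free saline, lyse by freezing and thawing, and record relaxed spectra at 37 °C. Fit the free (F), 5.8 ppm (B) and broad (P) peaks. Multiply (B + P)/(F + B + P) by total chelator, subtract the starting value, and compare with controls.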